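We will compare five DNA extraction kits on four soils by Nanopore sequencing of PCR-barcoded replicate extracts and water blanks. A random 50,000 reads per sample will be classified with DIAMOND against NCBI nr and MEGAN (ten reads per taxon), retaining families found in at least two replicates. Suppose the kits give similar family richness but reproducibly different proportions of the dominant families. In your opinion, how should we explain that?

Let's start with what we are counting. A family's share of reads reflects how much of its DNA was released, survived purification, amplified and matched the database. If the kits recovered equivalent DNA, we would see extracts of one soil scatter together, with no consistent ordering by kit. Reproducible shifts therefore point to something the kits do.

Could 50,000 reads be too few? Our ten-read threshold is 0.02% of the sample, so we will miss rarer families, and similar richness applies only above that floor. But a family at 5% gives us 2,500 reads, with a counting error of roughly 0.1 percentage points. Equal random subsampling cannot create consistent kit differences among such families.

Could reagent DNA supply the signal? It is kit-specific, but it would have to rival the soil DNA to move the dominant families. With ordinary soil yields that is unlikely, and our water blanks give us a check.

We should also consider what happens after extraction. Kits leave different fragment lengths and amounts of humic material, which can affect PCR and the chance of assigning a read. With a shared workflow, much of the amplification and database bias is common to all kits, and what differs still originates in the extracts. We would suspect a large contribution if the shifts tracked poor amplification or markedly different assignment rates, and we can compare length-matched reads using the data we already have.

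So we should explain the result as kit-dependent extraction bias, most likely differential lysis. The kits recover enough DNA to detect a similar number of families, but in different proportions. Stronger bead beating tends to recover more from tough Gram-positive cells and spores, while gentler methods favour easily lysed cells, with shearing and purification contributing too. We cannot say which kit is closest to the true composition without a known reference, and we should use one kit throughout when comparing soils.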